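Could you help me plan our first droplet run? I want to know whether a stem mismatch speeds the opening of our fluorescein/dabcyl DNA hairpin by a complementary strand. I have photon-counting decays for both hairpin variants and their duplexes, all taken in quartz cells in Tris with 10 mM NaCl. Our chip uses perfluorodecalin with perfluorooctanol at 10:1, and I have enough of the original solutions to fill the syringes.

Droplet decays are built from photons emitted by DNA in tiny volumes surrounded by oil, an interface your quartz cells lacked. With your carrier, low salt can alter those decays even if bulk measurements are indifferent to salt. Remake every syringe solution with 150 mM NaCl. Then measure each hairpin and duplex in both formats, and increase the salt further wherever lifetimes or amplitudes disagree. Check both variants, because this starting value comes from only one hairpin. Compare opening rates once a common buffer gives agreement for all four samples.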